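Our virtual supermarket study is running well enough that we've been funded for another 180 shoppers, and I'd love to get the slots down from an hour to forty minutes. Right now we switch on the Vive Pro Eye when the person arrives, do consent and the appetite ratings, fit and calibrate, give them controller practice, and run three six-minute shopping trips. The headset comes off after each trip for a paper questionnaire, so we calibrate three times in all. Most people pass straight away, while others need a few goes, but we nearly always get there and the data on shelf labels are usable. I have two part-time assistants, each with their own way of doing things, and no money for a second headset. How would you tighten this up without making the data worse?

Move the between-trip questionnaires into the headset, so you fit and calibrate once. Before each trip, run a 20-second check on five targets at shelf-label distance, recalibrating only when error exceeds a fixed limit, such as half the gap between neighbouring label centres. Add a final check to catch slippage. If the questionnaires must stay on paper, keep recalibrating after each removal.

Have the system running before people arrive, which also warms the headset and reduces fogging, and send the study information and consent ahead if your ethics approval allows. Keep appetite ratings on site, since they need to be current.

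Watch both assistants, then agree one checklist from their best habits. Include folding down the rubber flaps at the bottom of the headset whenever it goes over glasses. Frames can push them over the tracker's illuminators even when the view looks clear. This may explain some retries, so note whether those shoppers wear glasses. After a failed calibration, assistants should reseat the headset and check flaps, fog, lens spacing and cleanliness before retrying. End controller practice once someone can select and basket three items.

That gives roughly five minutes for arrival, four for fitting, three for practice, eighteen for shopping, six for questions and checks, and four for debriefing and cleaning. It is tight, so leave a catch-up gap every few slots.

Pilot with six to eight people, comparing timing, data loss, nausea and ratings with your existing sessions. Keep the question wording identical, allow a break to anyone who needs it, and record protocol version and assistant for the analysis.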